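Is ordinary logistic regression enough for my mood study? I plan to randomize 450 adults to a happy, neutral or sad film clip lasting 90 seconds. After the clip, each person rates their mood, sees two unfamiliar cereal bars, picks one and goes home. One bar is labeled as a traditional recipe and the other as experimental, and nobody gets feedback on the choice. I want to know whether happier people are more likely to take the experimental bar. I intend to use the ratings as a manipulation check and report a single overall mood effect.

Yes, ordinary logistic regression and a single effect are right for this design.

An overall mood effect becomes misleading when adults work through several blocks of repeated choices without feedback, with a clip before each block. In compound-generalization tasks run that way, the clips keep shifting mood ratings while their effect on choices shrinks, and pooling three blocks loses roughly a third to a half of the initial effect. Those experiments need block-by-block estimates, with persistence judged from the choices.

Your participants each watch one clip and make one choice. There are no later trials to average with the first, so nothing can dilute it. That holds whether the fading in longer sessions comes from stimuli losing their novelty, from people settling into a fixed rule or from something else that builds up over a session.

Run the analysis as follows.

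1. Make a table with one row per participant, holding the assigned clip, the mood rating and the choice.
2. Code mood group as 1 for happy, 0 for neutral and −1 for sad. Code the choice as 1 for the experimental bar and 0 for the traditional one.
3. Compare ratings across the three groups with a one-way analysis of variance, and report the means. Your manipulation check is that happy lies above neutral and sad below it.
4. Fit logit P(experimental) = a + b × group. Each person contributes one independent observation, so you need no participant random effect.
5. Calculate exp(b), the odds ratio for each step from sad to neutral to happy. Its 95% confidence interval is exp(b ± 1.96 × SE), where SE is the standard error of b.

Go ahead with all 450 people as planned, and report that one odds ratio alongside the proportion choosing the experimental bar in each group.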